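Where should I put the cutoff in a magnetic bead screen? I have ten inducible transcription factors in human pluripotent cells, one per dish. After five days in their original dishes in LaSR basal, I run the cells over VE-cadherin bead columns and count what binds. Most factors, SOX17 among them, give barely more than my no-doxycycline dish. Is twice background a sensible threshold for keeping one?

Conversion depends heavily on passaging and base medium, so no cutoff on these counts can safely exclude a factor. SOX17 may improve around tenfold with replating, and ETV2 around threefold in plain DMEM/F12.

Rerun all ten in LaSR basal, mTeSR and plain DMEM/F12, using paired dishes. Leave one untouched. On day 2, move cells from its partner with Accutase onto laminin-511 fragment at about 18,000/cm², with 5 µM Y-27632 and doxycycline. Then rank, correcting counts for the fraction replated. Keep both dishes, because replating is little tested beyond SOX17.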